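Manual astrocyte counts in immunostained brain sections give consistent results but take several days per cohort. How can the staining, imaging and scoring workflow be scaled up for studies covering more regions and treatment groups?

I'd switch to a nuclear astrocyte marker, scan whole sections and count automatically in QuPath, using your manual counts as the benchmark. The marker matters most, because software separates nuclei far more reliably than overlapping GFAP processes.

1. Standardize the tissue. For mouse brain, post-fix for a set time, such as overnight in 4% PFA, cut at 30 µm and take every sixth section. Store the spare series in cryoprotectant at -20°C.

2. Stain in batches for SOX9 and DAPI, adding SOX10 to exclude oligodendrocyte lineage cells and GFAP if you want reactivity. Mesh well inserts speed up washing. Use one antibody lot, and include every treatment group and a reference section in each run.

3. Image on a slide scanner at 20x with fixed exposures. A motorized widefield microscope suits smaller studies, while a spinning disk confocal is better for crowded or thick tissue.

4. Define the regions. Hand outlines are quickest for a few, but beyond that, register sections to the Allen atlas with ABBA, which works with QuPath. Exclude folds, the ventricular lining and neurogenic zones, where other cells express SOX9.

5. Detect nuclei with QuPath's built-in tool, or StarDist if they touch. Train one classifier on images from all groups and batches, then lock the settings.

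6. Validate against blinded manual counts on 20 to 30 fields. Aim for agreement within about 10%, and check that the error is similar across groups, since a treatment-dependent error can create a false effect. Both counts miss unlabeled cells, so also check your marker against a second one in each region and group. S100B, for example, covers the mouse callosal midline well but can miss many astrocytes laterally.

7. Run the batch, inspect overlays from every animal and export counts with region areas. Treat the animal as the experimental unit and correct for testing multiple regions.

Expect a few weeks of setup, after which scoring should take hours of hands-on time per cohort. Pilot it on spare sections from a cohort you've already counted, bearing in mind that a new marker will shift absolute numbers. If treatment changes tissue volume, use optical fractionator stereology on the key regions, because density alone can mislead.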